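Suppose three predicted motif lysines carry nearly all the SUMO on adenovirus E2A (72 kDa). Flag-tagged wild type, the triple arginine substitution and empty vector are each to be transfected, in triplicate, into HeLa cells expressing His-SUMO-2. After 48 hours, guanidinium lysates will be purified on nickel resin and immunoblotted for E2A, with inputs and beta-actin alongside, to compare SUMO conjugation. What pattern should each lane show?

Let's start with sizes. E2A runs at about 72 kDa, Flag adds little, and each SUMO adds roughly 15–20 kDa on a gel. We therefore expect conjugates near 90, 110 and 130 kDa, with chains running higher. Guanidinium rapidly inactivates SUMO proteases and separates noncovalent partners, so nickel should enrich E2A covalently joined to His-SUMO-2.

Could the resin saturate? A few milligrams of lysate probably holds micrograms of His-SUMO at most, while tens of microlitres of resin can bind hundreds of micrograms of protein. We have room to spare, and competition would be similar across samples anyway.

Now let's compare signal with carryover. If roughly 1% of E2A is modified and 0.1% of the remainder sticks to the resin, we could see an unmodified band a tenth as strong as the conjugates. Even much heavier carryover would sit at 72 kDa, where we can distinguish it by size. Poor mutant expression could also mimic lost conjugation, but it would take a severalfold drop, which is unlikely from three conservative substitutions and would be obvious in the inputs.

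So in the nickel eluates, we expect wild type to show a band near 90 kDa with a ladder or smear above it. The triple mutant should lose nearly all of that, perhaps retaining faint conjugates from minor sites, and empty vector should show no specific signal. Either E2A eluate may contain some 72 kDa carryover, which we don't count. Inputs should show similar strong 72 kDa bands for wild type and mutant, none for empty vector, and even beta-actin at 42 kDa throughout.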